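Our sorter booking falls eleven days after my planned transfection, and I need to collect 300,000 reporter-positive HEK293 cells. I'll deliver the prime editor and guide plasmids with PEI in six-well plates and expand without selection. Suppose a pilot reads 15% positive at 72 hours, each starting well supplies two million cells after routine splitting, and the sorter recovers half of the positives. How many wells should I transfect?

The usual calculation multiplies two million by 15% by one half and concludes that two wells will do, but it assumes that the percentage lasts until the sort. In unselected HEK293 reporter cultures, the prime-edited fraction falls considerably after 72 hours, and especially so after PEI. Two wells would leave you below target.

You may wonder why a permanent edit becomes rarer, given that corrected cells hold their own once sorted and recovered. Delivery toxicity is the likely cause, with the cells that took up the most reagent and DNA dying or falling behind. A temporary effect of the editor or its nicking is possible too. Either way, you need the fraction on sorting day, so the plan is the same.

1. Change to TransIT-LT1, FuGENE 6 or Lipofectamine LTX. All give a larger edited fraction than PEI and prevent part of the loss.
2. Run replicate pilot wells with that reagent, following the exact splitting schedule you intend to use.
3. Measure them at 72 hours and on day eleven. If the drop exceeds the variation among replicates, the early figure overstates your supply. Take the later value from this pilot instead of applying a guessed discount.
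4. On day eleven, also count the live cells obtained per starting well.
5. Calculate wells = 300,000 / (day-eleven cells per starting well × day-eleven positive fraction × sorter recovery). If your cell count and recovery hold, this is 0.3 divided by the day-eleven fraction. Round up and add your normal handling margin.

Should the answer be unmanageably large, you can integrate the editor and guide by piggyBac and select with puromycin over several weeks. Drive that editor with CAG instead of CMV, and look at its expression first if editing disappoints.

Start the eleven-day pilot now, and let its final reading set your well count.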